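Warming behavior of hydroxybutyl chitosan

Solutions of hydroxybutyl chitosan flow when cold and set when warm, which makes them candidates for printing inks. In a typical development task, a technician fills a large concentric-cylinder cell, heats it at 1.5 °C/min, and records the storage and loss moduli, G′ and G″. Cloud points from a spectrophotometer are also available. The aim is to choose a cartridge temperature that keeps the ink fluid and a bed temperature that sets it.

Both choices require an onset that does not depend on heating speed. Repeat the measurement at 0.2, 0.5, 1 and 2 °C/min, loading new solution each time because associations disperse slowly. Plot the G′ upturn temperature against rate and use the plateau at the slow end. If none appears, go slower.

The direction of the error cannot be assumed. Although cloud points commonly rise with faster heating, a rheometer's onset can fall. One plausible reason is that a sensor inside the bob receives its heat through the sample and stays cooler than it. Each minute of extra delay would cost 1.5 °C on the technician's ramp. This explanation is untested and laboratories report differing behavior, so compare the display with a thermocouple in the ink.

Keep the cartridge below the plateau onset. The bed needs a separate measurement, since the upturn can signal a pre-gel state in which the ink is still clear and able to flow. Run isothermal frequency sweeps, find where tan δ = G″/G′ is constant across frequency, and set the bed above that temperature.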